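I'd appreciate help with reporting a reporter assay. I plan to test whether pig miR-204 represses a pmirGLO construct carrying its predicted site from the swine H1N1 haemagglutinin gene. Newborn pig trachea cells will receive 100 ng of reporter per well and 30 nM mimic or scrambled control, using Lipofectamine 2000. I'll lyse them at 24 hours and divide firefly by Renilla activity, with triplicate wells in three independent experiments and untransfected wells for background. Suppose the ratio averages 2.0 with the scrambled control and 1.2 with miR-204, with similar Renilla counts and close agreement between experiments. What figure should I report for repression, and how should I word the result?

Let's start with what this assay needs. It was developed in transfectable mammalian cells, and relies on working Argonaute machinery, an accessible site in the reporter's 3′ UTR and an unaffected normaliser. Pig trachea cells should supply the machinery, pmirGLO carries both luciferases on one plasmid, and our similar Renilla counts argue against toxicity or a shifting denominator.

Could miR-204 be acting on the firefly sequence itself? To explain our whole drop, it would need an effective chance site in the coding region or vector UTR. Coding sites are usually weak because ribosomes displace the silencing complex, so the predicted insert is the likelier cause. An empty-vector or seed-mutant comparison would confirm that attribution, but wouldn't alter our measured figure.

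We have also moved a viral coding sequence into a UTR, so our claim should stay with the reporter, since repression during infection is a separate question.

After background subtraction, we get 1.2/2.0 = 0.60, which is 40% repression. We can write: "In newborn pig trachea cells, miR-204 mimic (30 nM) reduced Renilla-normalised firefly activity of a reporter carrying the predicted H1N1 haemagglutinin site by 40% relative to scrambled control at 24 hours (three independent experiments, each in triplicate)." We then add the standard deviation across the three experiments.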